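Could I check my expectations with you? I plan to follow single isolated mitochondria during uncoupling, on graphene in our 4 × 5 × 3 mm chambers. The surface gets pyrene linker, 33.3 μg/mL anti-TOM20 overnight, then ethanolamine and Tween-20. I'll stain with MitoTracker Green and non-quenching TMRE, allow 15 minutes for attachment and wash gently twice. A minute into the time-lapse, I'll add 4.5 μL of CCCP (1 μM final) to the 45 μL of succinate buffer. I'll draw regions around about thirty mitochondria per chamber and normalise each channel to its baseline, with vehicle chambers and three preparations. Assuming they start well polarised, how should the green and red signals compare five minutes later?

Let's take the two dyes separately. TMRE accumulates according to membrane potential, so in non-quenching mode it leaves and the mitochondrion dims upon uncoupling. MitoTracker Green is largely retained once loaded, so it marks where the organelle is.

Could the addition dislodge mitochondria and mimic a response? We are adding a tenth of the volume to organelles that are antibody-tethered and have survived two washes. Many would have to move to explain a population-wide fall, which is unlikely with gentle pipetting. Movement would also remove both colours together and appear in vehicle chambers, so we can recognise it and retrack or exclude those objects.

Could graphene distort the fluorescence? Its quenching acts over tens of nanometres at most, whereas mitochondria are hundreds of nanometres across. Most dye is out of range, and a constant loss disappears on baseline normalisation.

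We might also get some energy transfer from the green dye to TMRE, so green could brighten as TMRE leaves. That would change the size of a red-to-green ratio, but not the direction of the result, and we are following each channel separately.

Five minutes after 1 μM CCCP, we should therefore see red fall to a small fraction of baseline, approaching background in most mitochondria, while green stays near baseline, with perhaps slight bleaching or brightening. Vehicle chambers should retain both signals, apart from bleaching and a small red dip if the addition dilutes free TMRE. Red loss from a spot that remains green indicates a depolarised mitochondrion that is still attached.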